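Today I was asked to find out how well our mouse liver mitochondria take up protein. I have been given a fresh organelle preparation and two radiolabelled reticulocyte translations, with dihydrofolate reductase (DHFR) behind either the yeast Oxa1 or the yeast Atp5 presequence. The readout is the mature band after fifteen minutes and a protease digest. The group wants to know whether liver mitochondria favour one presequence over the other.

A quick run with both precursors precipitated in ammonium sulfate and dissolved in urea could wrongly suggest that liver has no preference. Identical handling sounds fair, but with yeast mitochondria that treatment helps weak Atp5 and hinders strong Oxa1, enough to hide the difference. Oxa1 probably loses the lysate factors that keep it soluble and deliver it.

My main comparison will therefore use both translations untreated. I will prewarm 50 µg of mitochondria per tube for ten minutes at 30°C in energised import buffer suited to liver, add neat lysate last to 1%, and mix immediately. I must avoid making a diluted working stock, because Oxa1-DHFR can aggregate within minutes.

After chilling, I will digest with proteinase K at 100 µg/ml for 30 minutes on ice. Tubes without membrane potential will reveal any DHFR that merely resists digestion. Efficiency is protected mature signal over input, multiplied by precursor methionines over mature methionines.

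I cannot assume that liver behaves like yeast, so I will run denatured portions alongside and report them separately.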